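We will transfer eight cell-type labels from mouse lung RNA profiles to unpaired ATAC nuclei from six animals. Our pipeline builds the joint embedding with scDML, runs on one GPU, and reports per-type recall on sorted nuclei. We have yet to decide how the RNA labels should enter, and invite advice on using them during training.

Using them in training would let one assay's categories shape a space that must serve two. That often brings no benefit, and in GLUE it lowers transfer accuracy, probably because the RNA cells are rearranged in ways that the ATAC cells don't follow. For that objection to hold, however, the method must lose at least as much in alignment as it gains in separation. Which methods do so is a matter of experience, and yours is the clustering-based scDML, a known exception that gains substantially from supervision.

Go ahead in the obvious way. Attach a linear classifier to the latent layer, add its RNA cross-entropy to the original loss, and read your recall report as usual.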